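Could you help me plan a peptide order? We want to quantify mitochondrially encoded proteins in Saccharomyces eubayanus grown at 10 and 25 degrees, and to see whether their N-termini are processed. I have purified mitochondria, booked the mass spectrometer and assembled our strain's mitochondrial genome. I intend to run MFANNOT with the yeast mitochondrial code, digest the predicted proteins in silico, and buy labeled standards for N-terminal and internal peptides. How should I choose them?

Secure the protein sequences before you buy anything. With table 3, MFANNOT can begin genes at upstream AUA codons, which are common in AT-rich flanks but are not established initiators. You could order peptides the cell never makes, then mistake their absence for processing.

1. Annotate the assembly with `-g 4` to set the gene boundaries. The stop codons are unchanged.
2. Splice the exons from those coordinates and translate them yourself under table 3, recording that table in your files. Do not digest the proteins MFANNOT returns. They put leucine at CUN and isoleucine at AUA, where your yeast has threonine and methionine, so the affected peptides would have the wrong masses.
3. Make sure each core gene starts at AUG, and review its N-terminus, length and exon junctions against curated Saccharomyces proteins.
4. Digest the corrected sequences and select unique peptides, allowing for known processing and N-terminal modifications. Use the same sequences in your search database, and confirm that candidates are detectable before ordering.

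Should your spectra directly demonstrate an alternative start, let that override the preference for AUG.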